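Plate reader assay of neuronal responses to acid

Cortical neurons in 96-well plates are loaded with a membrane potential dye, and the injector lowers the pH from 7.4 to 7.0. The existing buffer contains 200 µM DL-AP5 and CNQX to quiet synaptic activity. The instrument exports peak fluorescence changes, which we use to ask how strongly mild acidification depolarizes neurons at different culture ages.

1. Replace the blockers with 50 µM D-AP5 and 10 µM NBQX in both wells and injectate. The L-isomer in DL-AP5 potentiates acid-sensing ion channel 1a (ASIC1a) near pH 7.0, so it can inflate the response whichever instrument reads it. Diluting the racemate is no guarantee against this.
2. Adjust pH after adding drugs, and confirm that mixed wells agree within 0.02 units. A 0.1-unit error can mimic the entire potentiation.
3. Wash out conditioned medium, because glutamate and aspartate also enhance ASIC1a, even with their receptors blocked.
4. Include ASIC1a-inhibited or knockout wells at each age. The dye reports depolarization from any source, so these establish how much depends on the channel.
5. Before restoring CNQX, test it with and without glutamate in ASIC1a-expressing cells lacking glutamate receptors. Use steps to pH 7.0 over a minute apart, since saturation at pH 6.0 hides potentiation.
6. Run D-AP5 and DL-AP5 side by side before reusing older data. The evidence for this interaction is limited, and its size in a dye assay needs checking.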